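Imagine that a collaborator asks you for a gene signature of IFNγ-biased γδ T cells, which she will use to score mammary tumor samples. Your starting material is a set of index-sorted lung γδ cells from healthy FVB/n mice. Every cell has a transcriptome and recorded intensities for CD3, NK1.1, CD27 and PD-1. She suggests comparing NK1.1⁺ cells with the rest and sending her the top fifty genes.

Everything she later concludes depends on which cells you put in that first group. Her suggestion comes from C57BL/6J mice, where NK1.1 goes with CD27 and an IFNγ bias. Move to FVB/n and the marker changes sides. It is now higher on CD27⁻ cells, above all the lung's plentiful, IL-17-biased Vγ6⁺ cells. You would still get fifty convincing genes, but they would probably describe the wrong subset, and every tumor score would inherit the mistake.

So split the cells by their recorded CD27 intensity, using a control lacking that antibody to draw the line. Keep CD27⁺ cells even when they lack NK1.1, since excluding them shrinks a small group for no established gain. Inspect that group for bright CD3 with high PD-1, a warning of Vγ6⁺ intruders. Then compare CD27⁺ with CD27⁻ cells, treating mice as your replicates.

This reversal has not been widely examined, so check that Ifng and Tbx21 favor your chosen group before sending anything. Expect some Ifng on the other side, because CD27 separates the programs imperfectly.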